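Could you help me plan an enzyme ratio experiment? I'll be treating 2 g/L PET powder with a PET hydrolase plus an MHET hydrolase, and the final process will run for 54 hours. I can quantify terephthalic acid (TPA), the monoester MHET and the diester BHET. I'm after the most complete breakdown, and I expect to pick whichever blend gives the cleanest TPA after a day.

The cleanest blend may digest less. Free KL-MHETase improves purity but depresses FAST-PETase's 24-hour conversion on dilute powder, and an intermediate dose overtakes by 48 hours. Reports from different labs are mixed, so test your enzymes.

Fix the PET hydrolase concentration. Set up three vials each without helper and at 1:3 and 1:1 helper-to-hydrolase molar ratios. At 24 and 54 hours, multiply the summed moles of TPA, MHET and BHET by 192.2 g/mol and divide by initial PET grams. Take the blend scoring highest at 54 hours, unless the helper-free vials beat it. In that case, try less helper or add it after digestion.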